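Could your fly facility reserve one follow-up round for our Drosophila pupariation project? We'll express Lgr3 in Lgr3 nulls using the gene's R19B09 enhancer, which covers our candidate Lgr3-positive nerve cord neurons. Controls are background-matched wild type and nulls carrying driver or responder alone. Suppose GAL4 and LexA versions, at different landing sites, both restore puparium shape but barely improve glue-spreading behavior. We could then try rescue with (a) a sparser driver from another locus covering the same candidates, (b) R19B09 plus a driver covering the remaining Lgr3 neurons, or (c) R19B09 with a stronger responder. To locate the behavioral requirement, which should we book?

Restored puparium shape would show that R19B09 delivers functional receptor, at least in the cells that control shape. Getting the same result with GAL4 and LexA at different landing sites makes an insertion accident or a quirk of one system unlikely. It is tempting to conclude that glue spreading needs neurons the enhancer misses, which would favour (b).

But both versions share the R19B09 fragment, so they aren't independent tests of that idea. Extra copies of a regulatory sequence, or strong production of a transcriptional activator throughout its pattern, could disturb the circuit you are trying to rescue. Your controls wouldn't reveal this. The driver-only animals are nulls that already fail at glue spreading, and the wild type carries no driver. A driver that itself impairs the behavior would look just like one that misses the relevant cells.

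That is only a risk, and missing neurons or insufficient receptor remain possible, but it affects what each option can teach you. Option (c) addresses dose, for which the shape rescue in two amplifying systems gives little encouragement, although behavior could have a higher threshold. It also keeps the suspect driver. Option (b) keeps it too, so another failure would be uninterpretable, while success would point only to a broad remainder of the Lgr3 population.

Option (a) keeps your candidate neurons while dropping the shared fragment and much of the other expression. It could fail if the candidates really are insufficient, but it is the only choice that escapes possible R19B09 interference, and the only one whose success would tie the behavior to a small set of cells.

I would book (a), and in that round score the new driver and both R19B09 drivers alone in an Lgr3-positive background. If (a) rescues, pursue the candidates as a sufficient site. If a driver alone impairs glue spreading, discard its failed rescue as evidence about location. If the drivers are harmless and (a) still fails, turn to the remaining Lgr3 neurons.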